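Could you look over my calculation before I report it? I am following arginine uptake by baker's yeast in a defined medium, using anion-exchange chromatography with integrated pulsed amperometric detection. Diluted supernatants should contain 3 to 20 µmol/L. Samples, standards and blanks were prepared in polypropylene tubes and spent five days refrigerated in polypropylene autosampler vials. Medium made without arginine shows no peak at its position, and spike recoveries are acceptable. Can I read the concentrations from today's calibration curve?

Arginine is barely retained on an anion-exchange column, so anything else that elutes early can be counted with it. This matters when dilute samples sit in unwashed glass, which contributes an overlapping peak that grows during storage and inflates the result. Your solutions were prepared and held in polypropylene, so that source is absent. Go ahead with today's curve, confirm that your ordinary blanks look normal and that each sample falls within the verified range, and multiply by the dilution factor. You need neither a glass correction nor a repeat preparation.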